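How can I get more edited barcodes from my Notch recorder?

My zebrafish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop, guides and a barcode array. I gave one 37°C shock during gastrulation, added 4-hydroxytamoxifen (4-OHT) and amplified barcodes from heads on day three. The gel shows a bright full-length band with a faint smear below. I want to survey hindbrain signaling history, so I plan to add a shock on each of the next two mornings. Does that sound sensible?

Best answer: Three widely spaced shocks will probably leave you near the single-shock level, around a fifth edited. Excision is permanent, but each shock likely supplies CreERT2 so briefly that few cells recombine. Many short pulses in continuous drug can bring editing to roughly four fifths without noticeably more deaths.

1. At 8 hours post-fertilization (hpf), give 35 minutes at 37°C, then incubate overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, put each carrier in its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
3. With the thermocycler lid unheated, run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C. Refresh the drug after cycle four.
4. Around 48 hpf, give four hours in dishes of 10 µM 4-OHT at 28.5°C, then wash.

Support for this schedule is limited, so sequence heads alongside single-shock and drug-free cycled siblings, and follow survival through day six. Expect larger deletions, retain short amplicons and report how many fail to map.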